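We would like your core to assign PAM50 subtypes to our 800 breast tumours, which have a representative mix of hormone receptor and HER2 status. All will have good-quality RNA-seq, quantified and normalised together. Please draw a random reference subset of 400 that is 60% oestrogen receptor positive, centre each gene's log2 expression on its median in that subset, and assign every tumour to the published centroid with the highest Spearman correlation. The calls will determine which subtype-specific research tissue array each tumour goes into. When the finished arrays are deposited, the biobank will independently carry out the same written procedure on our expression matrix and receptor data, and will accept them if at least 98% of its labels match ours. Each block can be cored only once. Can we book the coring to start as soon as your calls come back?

PAM50 calls depend on the population used for centring, so a cohort unlike the original training set can be systematically mislabelled. Fixing the reference at 60% oestrogen receptor positive largely addresses that, and 800 representative tumours should supply the 160 negative cases needed, though perhaps narrowly. Applying microarray-derived centroids to RNA-seq may shift some calls, but both parties will use the same matrix, so this cannot make them disagree.

They will not, however, use the same reference tumours. The written procedure calls for a random draw, and a biobank following it faithfully will draw a different 400. Its gene medians will differ slightly, typically by around a twentieth of a standard deviation once overlap between the subsets is allowed for. That hardly matters when describing subtype frequencies. Here, acceptance depends on individual labels, and just 17 disagreements among 800 would mean rejection.

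Could so small a shift move that many? The highest correlation wins however narrow its lead, and many tumours lie near a boundary, especially on the continuum between luminal A and luminal B. The proliferation genes separating those classes vary together, so their sampling errors will tend to push in the same direction. Moving that boundary by two percentiles among roughly 550 luminal tumours would relabel 11, before any other boundary is counted. Total disagreement of a few percent is therefore plausible. The chance of failure cannot be stated without the data, but two correct analyses could well miss 98%, and this would emerge after the blocks had been irreversibly cored.

Coring should not be booked on delivery of the calls alone. The subset should be drawn once, with its 400 identifiers written into the procedure agreed with the biobank, and the biobank should reproduce the labels before any block is touched. Borderline tumours will remain biologically ambiguous, but the calculation will then be deterministic, and agreement should be essentially complete. Coring can start once that match is confirmed.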